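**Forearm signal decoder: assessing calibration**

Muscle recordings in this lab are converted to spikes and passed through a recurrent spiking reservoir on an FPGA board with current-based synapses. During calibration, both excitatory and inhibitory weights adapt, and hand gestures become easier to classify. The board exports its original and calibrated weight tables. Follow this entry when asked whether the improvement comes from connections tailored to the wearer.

A hasty report would treat failure after scrambling the table as proof that tailored connections are needed. Yet scrambling can destabilize the reservoir by misplacing inhibition, even where a properly balanced random table would work almost as well as calibration.

1. Divide mean inhibitory by mean excitatory charge per spike in each table. This ratio, g, captures overall balance.

2. Generate an uncalibrated table from the original distribution and scale its inhibition by g_calibrated/g_original, so that only balance is transferred. If excitation shifted substantially, consider matching each connection type's mean.

3. Stream the same recordings with adaptation stopped. Adjust g if rates, firing irregularity, correlations, or leading principal component variance indicate a different regime from the calibrated reservoir's, because that would bias the comparison.

4. Train a new classifier for every frozen table, since responses differ. Across seeds, calculate (calibrated − matched) / (calibrated − original) from held-out accuracy. Values near zero mean that balance is sufficient.

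5. Test gesture sequences separately, because evidence is limited and memory may depend more on structure.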